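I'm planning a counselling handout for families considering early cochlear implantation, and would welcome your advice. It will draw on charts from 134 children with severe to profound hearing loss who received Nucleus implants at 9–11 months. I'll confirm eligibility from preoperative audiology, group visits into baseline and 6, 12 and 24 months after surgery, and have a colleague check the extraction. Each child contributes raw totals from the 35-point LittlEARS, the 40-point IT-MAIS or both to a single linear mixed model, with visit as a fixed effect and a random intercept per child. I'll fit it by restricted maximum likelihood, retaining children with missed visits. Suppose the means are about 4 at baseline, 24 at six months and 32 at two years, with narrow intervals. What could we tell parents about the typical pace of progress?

If I imagine this handout misleading parents despite correct eligibility and extraction, I work back to the point where two questionnaires become one score. A colleague could verify every entry without noticing that a shift from LittlEARS to IT-MAIS between visits adds points by itself. How many could it add? At the same fraction of the maximum, the scales differ by roughly three points at six months and four at two years. The items differ too, so that is only approximate, but even a complete switch could not plausibly create a 20-point early gain. It could alter the later eight-point gain by about half, and a partial change in the mix would do less. Fitting each questionnaire separately would give interpretable numbers, and I expect the same shape from both.

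My other route to a wrong message is reading the flattening curve as development stalling. A mean of 32 is near the top of either questionnaire, so many children will have little room to show further gains. That limits what I can say about later pace, but it leaves the large early improvement intact. The narrow intervals likewise describe the average, and individual children will vary much more.

I would therefore accept the straightforward reading: early listening skills improve quickly, with roughly 70% of the measured two-year gain appearing by six months. The handout could say, "On average, children implanted at 9–11 months showed large gains in everyday listening, as reported by their parents, within six months of surgery. They continued to improve, and by two years average scores were approaching the top of these early listening questionnaires. Children progress at different rates, and speech and language take longer to develop and are assessed separately." Any graph or quoted score should be specific to one questionnaire and show the spread between children.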